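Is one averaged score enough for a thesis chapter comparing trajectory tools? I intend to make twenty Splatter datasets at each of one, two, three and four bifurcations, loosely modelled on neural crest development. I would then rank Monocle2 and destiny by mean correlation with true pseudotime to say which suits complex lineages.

No. That average would hide both the effect of branching and your dependence on one simulator. In Splatter embeddings, later branches often sit next to earlier ones, creating short-circuits. Monocle2's pseudotime gets worse as they become more common, while diffusion-map approaches such as destiny hold steady. It is still open whether the branches barely diverge or get merged by noise or embedding. PROSSTT can rank the tools differently, so repeat your design there with equal cells per branch. Show each bifurcation count separately, and endorse a tool where both simulators favour it.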